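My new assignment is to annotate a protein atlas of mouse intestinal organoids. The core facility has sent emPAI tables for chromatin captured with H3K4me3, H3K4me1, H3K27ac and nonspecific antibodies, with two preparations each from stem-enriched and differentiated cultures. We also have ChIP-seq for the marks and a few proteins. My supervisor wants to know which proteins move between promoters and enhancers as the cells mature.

It is tempting to label each protein by its stronger mark and list the labels that change. Yet a protein with almost equal scores could switch labels without moving at all.

I can predict who might do that. These captures sample a protein's whole footprint, and Polycomb footprints stretch far around quiet promoters, through chromatin that can hold little of either H3K4 mark. I anticipate balanced scores, with Suz12, Ezh2 and their PRC2 partners slightly on the H3K4me1 side. I could end up announcing a move to enhancers that never happened. Seeing the whole complex agree would settle nothing, because its subunits sit on the same fragments.

So my first job is to tag all PRC1 and PRC2 components as unreliable before looking at any numbers. The tag stays even if PRC1 comes out favoring promoters, and any enhancer label on a tagged protein means it may be bound around repressed promoters.

Next, within each culture condition, I'll average the preparations and drop anything under five times the nonspecific control. The stronger mark gives a working label, promoter for H3K4me3 and enhancer for H3K4me1, and I'll keep their ratio alongside. Other close contests get labeled ambiguous.

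For proteins reaching about 0.1 emPAI, I'll also compute H3K27ac / max(H3K4me3, H3K4me1) from the scores. This ranks activity only roughly, so a low number with a tie merely hints at repressed promoters.

I can't assume organoids behave like the one embryonic stem cell line behind this expectation. I'll correlate our binned protein tracks with each mark and look at both marks across full domains and several flanking kilobases. Misclassified proteins will show me how narrow a margin to distrust, and I'll give accuracy per class with and without the tagged proteins.

Only untagged proteins that clear that margin in opposite directions in the two conditions will go forward as candidate movers.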